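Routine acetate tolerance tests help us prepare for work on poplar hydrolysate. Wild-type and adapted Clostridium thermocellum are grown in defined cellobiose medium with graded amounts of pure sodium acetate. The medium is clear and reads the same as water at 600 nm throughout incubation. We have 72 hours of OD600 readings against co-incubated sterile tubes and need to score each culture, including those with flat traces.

Most people would use the sterile blank, and here that is right.

1. Consider the background. These strains can lighten poplar hydrolysate, hiding growth or giving negative readings, and such cultures need their own supernatant blanks. This medium reads like water, so it has no absorbance to lose.
2. Subtract the matching sterile tube as usual, because it covers abiotic drift.
3. Score increases beyond replicate noise as growth, since they reflect turbidity.
4. Report flat traces as no detectable growth within 72 hours, because longer lags remain possible.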